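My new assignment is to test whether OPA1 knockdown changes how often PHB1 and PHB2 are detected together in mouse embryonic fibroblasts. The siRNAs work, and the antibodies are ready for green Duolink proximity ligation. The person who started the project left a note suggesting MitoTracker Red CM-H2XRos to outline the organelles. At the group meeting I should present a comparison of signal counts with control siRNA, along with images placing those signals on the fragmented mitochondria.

It would be convenient to stain everything and get both answers from one slide. But putting this MitoTracker into cells before fixation can cost me PLA signals. OPA1 depletion can also lower membrane potential, so my two groups may take up different amounts of dye. An uneven loss could then pass for a knockdown effect, or hide one.

So the numbers must come from cells without MitoTracker. For every transfection, I'll plate three sets per siRNA: one for counting, one for location and one for mitochondrial content. Controls lacking a primary antibody, and ideally cells depleted of one target, belong with the undyed counting set.

Just the location set receives dye, at 500 nM for 30 minutes before fixation. After 4% paraformaldehyde and 0.1% Triton X-100, I'll carry the first two sets side by side through block, overnight primaries, PLUS and MINUS probes, ligation and amplification, and mount them in DAPI medium.

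On the undyed slides, I'll image the full depth of the cells, make maximum projections, and use the controls to fix one threshold. Dividing all signals by all nuclei gives my result. On the dyed slides, I'll show overlap in individual optical sections, because flattening a stack can make separate objects coincide.

The third set gets mitochondrial immunofluorescence. Ordinarily the dyed slides could supply content, but I shouldn't rely on them with potential in doubt. If mitochondrial area per cell shifts, I'll also present mean undyed count over mean area.

Little is known about how large the dye effect is. If someone wants both readouts from one cell, I'll first calculate 1 − (dyed ÷ undyed signals per cell) for each siRNA, with identical imaging and never a plane against a projection. I'd combine them only if the loss were similar in both groups and small beside the knockdown effect.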